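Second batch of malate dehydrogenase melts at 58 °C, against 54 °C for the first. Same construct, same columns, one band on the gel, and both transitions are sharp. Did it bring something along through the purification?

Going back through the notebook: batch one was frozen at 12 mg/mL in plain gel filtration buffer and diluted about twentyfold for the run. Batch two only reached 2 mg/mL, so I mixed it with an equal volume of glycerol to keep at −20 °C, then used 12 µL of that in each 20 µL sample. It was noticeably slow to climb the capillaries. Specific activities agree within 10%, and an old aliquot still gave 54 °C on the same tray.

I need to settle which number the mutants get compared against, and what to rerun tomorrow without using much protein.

The extra 4 °C is most likely from the glycerol you added, so compare the mutants against 54 °C, measured in plain gel filtration buffer. Your second stock is 50% glycerol, and 12 µL in 20 µL leaves 30% in the sample. That is enough to raise Tm by several degrees, and it explains the slow capillary filling.

Both batches were run at about 0.6 mg/mL, so concentration isn't the difference, and the old aliquot rules out instrument drift. The matching activities also give you no reason to suspect the prep.

Tomorrow, make a blank of equal volumes of glycerol and gel filtration buffer. Mix 1 µL of batch one with 12 µL of that blank and 7 µL of buffer, and run it beside 1 µL of batch one in 19 µL of buffer and batch two prepared as before. Each 20 µL should just fill two standard capillaries, so the whole test costs 36 µg. Pipette the glycerol slowly with a cut tip and mix thoroughly. If batch one rises to about 58 °C, the question is settled.

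If it falls clearly short, pass about 30 µL of batch two through a small spin desalting column into plain buffer and melt it again. Only if that stays high would I look for something carried through, such as bound NAD or NADH, by comparing the batches' A260/A280 ratios.

Freeze the mutants in small aliquots without glycerol, as you did batch one, and include wild type on every tray. Even a 2 mg/mL prep is plenty for these melts.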